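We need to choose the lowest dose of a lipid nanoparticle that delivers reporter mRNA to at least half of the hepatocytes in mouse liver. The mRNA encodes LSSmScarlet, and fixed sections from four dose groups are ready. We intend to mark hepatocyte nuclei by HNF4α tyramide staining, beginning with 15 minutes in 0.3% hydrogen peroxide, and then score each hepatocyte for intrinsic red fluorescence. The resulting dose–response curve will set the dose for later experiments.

Let a cell's initial signal be I, the fraction surviving staining be r, and the detection threshold be T. The cell counts only if rI > T, so it needs I > T/r. Even this mild peroxide block can drive r to zero, making successful delivery invisible. Partial quenching inflates the apparent dose requirement, and rescaling cannot recover undetected cells. Therefore keep r near one by omitting peroxide and detecting HNF4α with a far-red fluorescent secondary. Because retention in fixed liver is uncertain, measure r as background-subtracted intensity after staining divided by that before, then fit the curve.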